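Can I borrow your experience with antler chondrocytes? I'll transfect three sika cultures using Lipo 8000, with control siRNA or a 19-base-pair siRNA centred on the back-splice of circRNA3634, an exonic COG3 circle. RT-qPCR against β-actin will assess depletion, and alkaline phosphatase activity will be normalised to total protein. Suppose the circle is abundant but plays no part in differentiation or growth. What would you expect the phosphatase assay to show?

The main thing to weigh is whether your siRNA also silences linear COG3, since alkaline phosphatase passes through the Golgi and COG3 supports its function. A centred guide has 19 matching bases on the circle but only nine or ten at either corresponding site in the mRNA. That is too little for efficient Ago2 cleavage, and a lone seed match in coding sequence usually represses weakly. Disturbing the Golgi would probably take substantial protein loss, so this is unlikely.

An abundant circle shouldn't exhaust the silencing machinery either. Roughly hundreds to thousands of loaded complexes per cell, each cutting repeatedly, can deplete hundreds or thousands of circles within a day or two. Lipid stress and competition with endogenous microRNAs should be similar in both arms at matched doses.

Unrelated seed effects could shift phosphatase activity, but nothing here predicts one. If a difference appears, check linear COG3 and try a second, slightly offset junction siRNA.

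I'd expect clear depletion of the circle, with alkaline phosphatase activity per milligram of protein essentially the same as in the control siRNA wells. The three cultures may differ at baseline, but should show no consistent shift with knockdown.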